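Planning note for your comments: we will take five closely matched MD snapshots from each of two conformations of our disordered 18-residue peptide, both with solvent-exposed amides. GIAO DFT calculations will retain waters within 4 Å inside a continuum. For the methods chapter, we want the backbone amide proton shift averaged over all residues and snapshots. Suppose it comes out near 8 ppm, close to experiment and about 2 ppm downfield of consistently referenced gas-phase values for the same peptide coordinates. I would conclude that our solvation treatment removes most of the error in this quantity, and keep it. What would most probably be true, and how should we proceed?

What does an exposed amide do to the water around it? It donates a hydrogen bond and polarises its partner. That interaction deshields the proton. A continuum alone captures this poorly, but a 4 Å shell includes the bonded water. A downfield change of about 2 ppm is therefore physically reasonable.

Could the peptide be bonding to itself instead? That would matter in a compact fold, where water might change some amides very little. Here both conformations have exposed amides. The gas-phase comparison also uses identical coordinates and consistent referencing. I can therefore assign the change to the solvation treatment.

Are ten closely matched snapshots too few? They would be for individual residues, or for describing the disordered ensemble. Each shift swings as its water partner moves. But you are averaging roughly 170 values across many separate hydration sites. They are not all independent, yet much of that scatter should cancel. Exposed amides in disordered peptides also occupy a fairly narrow shift range. I doubt that missing conformations could account for 2 ppm.

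Could the agreement be partly lucky? Yes. Force-field bond distances, the functional and the basis set can each move the mean by tenths of a ppm. That would undermine a claim of very high accuracy. Your claim is only that most of a 2 ppm error disappears. It would survive a residual error of half a ppm.

I think your conclusion is very probably right. Explicit nearby water plus the continuum removes most of the gas-phase error in the mean amide proton shift. Keep the treatment, go ahead as planned, and report the result as that average.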